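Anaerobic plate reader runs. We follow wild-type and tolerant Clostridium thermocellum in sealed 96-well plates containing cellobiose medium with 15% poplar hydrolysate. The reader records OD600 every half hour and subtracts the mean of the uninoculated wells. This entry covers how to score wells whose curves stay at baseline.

1. Leave flat wells unscored for now. Either strain can lighten hydrolysate enough to read below uninoculated wells, so fading may cancel modest growth.
2. Sample starting mixtures and finished wells, and read against water to obtain total OD.
3. Centrifuge each sample and promptly read an equal volume of supernatant, because volume sets the path length.
4. Subtract supernatant OD from total OD to isolate cells. A rise exceeding replicate noise indicates growth.
5. Compare supernatants with uninoculated wells, since evidence for fading is limited and your batch may differ.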